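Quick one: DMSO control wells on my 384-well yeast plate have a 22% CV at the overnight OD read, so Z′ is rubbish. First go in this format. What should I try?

My first bet is uneven settling or clumping. Ordinary plate shaking barely mixes 384-well plates, so yeast collect in patches or corners and the beam sees a different amount in each well. If you still have the plate, look underneath, then pipette a couple of dozen control wells up and down without introducing air and reread straight away. If their CV drops, add a resuspension step before reading. About 2,000 rpm for 30 to 60 seconds on a small-orbit mixer is a good start, after checking for splashing. Without a mixer, average several read positions per well.

Also plot the ODs as a plate map. A difference between edge and centre points to evaporation or temperature, so use 50 to 60 µL, incubate unstacked in a humid box and fill the outer two rows and columns with medium. Stripes or a drift in filling order suggest a dispensing fault or cells settling in the reservoir, so check the channels with dye and keep the suspension mixed. Isolated high wells are often bubbles, which reverse pipetting and a brief spin after filling should prevent.

Before using more compounds, run one control plate with starting ODs of about 0.01, 0.05 and 0.1, each with and without DMSO, plus fully inhibited wells for Z′. The heavier inocula usually give a more even lawn. Keep DMSO at or below 1%, and add it as you would in the screen. If only the DMSO wells are noisy, suspect delivery or mixing, and predilute it in medium so you can transfer a larger volume. Read at about 14, 18 and 22 hours, and choose the point where controls are just approaching plateau, since mid-growth magnifies inoculum differences and late reads hide weak inhibitors.

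Aim for a CV below 10%, which should put Z′ above 0.5 with a tight inhibited control. If OD stays noisy despite mixing, try an ATP readout such as BacTiter-Glo.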